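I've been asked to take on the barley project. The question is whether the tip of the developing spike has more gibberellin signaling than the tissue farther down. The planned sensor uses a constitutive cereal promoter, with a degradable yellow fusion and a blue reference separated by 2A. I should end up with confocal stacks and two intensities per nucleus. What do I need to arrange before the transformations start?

My first instinct is to map yellow/blue and label the low areas as high signaling. That assumes the ratio would otherwise be uniform. It isn't uniform for pRPS5a-driven VENUS-2A-TagBFP in the Arabidopsis inflorescence meristem, which reads low at the center with no degron at all. That is one construct in one tissue, with no known cause, and sensors may not share it. I can't assume barley does the same, or that it doesn't.

So the main thing to arrange is a second construct with no degron. I'll keep the promoter, both fluorophores and the linker, and put a nuclear localization signal on each protein. A hormone-insensitive degron would be a closer match, but silencing in the meristem has been reported for one of those, so it won't be my only control. I'll check expression in the generation that actually goes under the microscope.

Both lines get the same imaging and processing. I'll calculate ratios per nucleus in one layer, align the spikes on the center of the tip, and divide each image's ratios by their mean. That only matches the scales, so I still have to compare the maps for a dip. Could I just divide sensor by control? That would assume identical bias in two different yellow proteins, and nobody has validated it. I'll show them side by side.

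I also need a gibberellin treatment, to confirm that the sensor's ratio drops and the control's doesn't, and I should start looking for an independent readout. FRET would tell me about concentration, but degradation depends on receptors too, so it couldn't settle this alone.

If the control is flat, I'll read the sensor directly. If the tip shows weaker signaling, a dip there couldn't explain that, and I'll keep the result. If both lines read low at the tip, I won't call signaling high without other support. I'm ordering both constructs together.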